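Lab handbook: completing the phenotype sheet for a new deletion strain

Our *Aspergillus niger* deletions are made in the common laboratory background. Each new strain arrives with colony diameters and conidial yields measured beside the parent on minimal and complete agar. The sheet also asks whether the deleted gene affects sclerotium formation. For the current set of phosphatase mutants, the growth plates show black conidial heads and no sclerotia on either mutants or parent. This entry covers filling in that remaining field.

1. Pour separate malt extract agar plates containing 1% (v/v) Triton X-100. Without induction, the parent makes essentially no sclerotia, which hides defects.
2. Do not substitute minimal or complete medium, because induction fails on both.
3. Spread 25–100 conidia per 9 cm plate to obtain single-spore colonies.
4. After six days at 30°C, count sclerotia per well-separated colony, inspecting the margins, where they form.
5. Compare with the parent on the same batch, since induction varies. Accept a zero only if the parent responded, the mutant grew adequately, and day 14 confirms it.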